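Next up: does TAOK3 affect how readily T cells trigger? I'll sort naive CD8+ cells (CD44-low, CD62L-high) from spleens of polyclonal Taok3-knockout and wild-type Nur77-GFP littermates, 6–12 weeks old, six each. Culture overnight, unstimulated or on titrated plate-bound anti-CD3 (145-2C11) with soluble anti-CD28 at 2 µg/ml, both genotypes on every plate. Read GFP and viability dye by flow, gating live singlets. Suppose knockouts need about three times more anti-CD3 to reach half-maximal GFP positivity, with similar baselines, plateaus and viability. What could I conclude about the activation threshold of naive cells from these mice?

I'm using Nur77-GFP as a measure of accumulated antigen receptor signalling, so I need to ask what else could move its dose curve. Unequal death could, because I only see the cells that survive overnight. But a threefold shift would need substantial selective loss of responsive knockout cells, which is hard to square with similar viability across the titration. Matching baselines and plateaus also argue against a broken reporter or a large unresponsive subset.

I also wonder whether I'm comparing cells with different histories. Sorting removes the obvious imbalance in memory-like cells, but these cells developed without TAOK3, and thymic selection or peripheral tuning could have changed them. Anti-CD3 bypasses peptide specificity, so a different repertoire of antigen affinities would not directly explain the result. Altered surface CD3 or inhibitory signalling could contribute, and I could stain for TCR and CD5 to explore that. Either would help explain the reduced sensitivity while leaving the observation intact.

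I would conclude that naive CD8 cells from Taok3-knockout mice have a higher activation threshold, needing about threefold more anti-CD3 coating concentration to turn on Nur77-GFP under this costimulation, while a similar fraction can respond to strong stimulation. That supports TAOK3 as a positive contributor to T cell sensitivity. To say that it acts directly during triggering in mature cells, I would need acute deletion or rescue.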